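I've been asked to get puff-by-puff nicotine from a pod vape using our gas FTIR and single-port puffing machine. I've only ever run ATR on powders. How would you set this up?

I'd puff the pod through a heated inlet straight into a heated gas cell, evaporating the aerosol on the way. Most of the nicotine is in droplets, and the FTIR only quantifies it properly as vapour. First check that your cell can run at about 180 °C and that you have nicotine reference spectra for that temperature.

Keep the line short and inert, with the line, fittings and cell at about 180 °C, while the pod stays cool. Put a heated filter after the evaporation section to protect the mirrors. Ideally, the puff enters a steady heated nitrogen flow without passing through a cold piston, where nicotine would deposit. Ask the machine supplier about that connection, and verify puff volume at the mouthpiece once assembled.

Start with 55 mL over 3 seconds every 30 seconds, the ISO 20768 regime. Aim for at least one spectrum per second at your reference library's resolution. Choose a flow that flushes about five cell volumes between puffs, such as 2 L/min for a 200 mL cell, and vent to extraction.

Much as with ATR, take a background first, here on the hot cell under nitrogen. Fit nicotine together with propylene glycol, glycerol, water and carbon dioxide, plus the acid if it's a nicotine salt. The solvents dominate the spectrum, so run a matching nicotine-free liquid to check for false readings. Integrate concentration multiplied by total flow over each peak to get mass per puff, keeping both on the same temperature and pressure basis. Expect very roughly 50 to 200 µg.

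Run three pods with a charged battery, weighing each before and after, and finish with air puffs to check carryover. Compare the summed nicotine with matching runs collected on Cambridge pads and analysed by GC. If nicotine peaks shrink and increasingly lag the water peaks, deposits may be retaining it, though a fully heated vape setup may avoid this. Clean the line and change the filter, and if that restores the signal, use short runs on a clean path and keep the early puffs.

If your cell is unheated or too large to clear between puffs, use pads instead, collecting five-puff blocks for GC-FID or single puffs for LC-MS.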